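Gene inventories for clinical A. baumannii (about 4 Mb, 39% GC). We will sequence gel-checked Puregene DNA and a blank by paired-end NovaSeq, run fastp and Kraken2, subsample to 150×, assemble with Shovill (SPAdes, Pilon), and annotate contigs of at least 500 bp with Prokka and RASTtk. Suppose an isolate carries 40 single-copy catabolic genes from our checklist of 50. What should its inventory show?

A gene will appear in the inventory if it is sequenced, assembled into a retained contig and recognized by the annotation. At 150×, a 4 Mb genome is represented by about 600 Mb of reads. Illumina coverage is reasonably even at 39% GC, and even a region sampled at a fifth of the average would have about 30×, which is enough to assemble. The chance of missing a gene through sampling is negligible.

The step that might seem to lose genes is the 500 bp contig cutoff. Short-read assemblies, however, break mainly at repeats such as rRNA operons and insertion sequences. Single-copy catabolic genes, typically around 1 kb each, are unique sequence and will generally sit within contigs tens to hundreds of kilobases long. The discarded pieces are a very small fraction of the genome and are mostly repeats or low-coverage debris, so the cutoff should not change this count.

Prokka and RASTtk both call ordinary bacterial coding sequences reliably. They may name the same product differently, which is resolved when matching annotations to the checklist. Kraken2 and the blank provide checks on foreign DNA that could add false entries.

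The inventory should show the 40 genes present, each as a single copy, and the other 10 absent, giving 80% of the checklist.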